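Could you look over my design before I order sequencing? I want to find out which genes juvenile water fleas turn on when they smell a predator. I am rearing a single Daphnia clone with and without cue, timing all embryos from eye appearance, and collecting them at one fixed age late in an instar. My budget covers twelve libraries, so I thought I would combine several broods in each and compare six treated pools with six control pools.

Please give every brood its own tube and library, with similar sibling numbers. Equally old broods can occupy different molt sub-stages, which may shape expression more strongly than your cue. Should exposed broods run late, genes that climb before molting will appear suppressed. Pooling conceals this permanently.

Collect spares, since matching costs samples. With your budget, assay an aliquot of each extract by RT-qPCR for kkv and nvd1, both high in premolt. Normalize to stable reference genes and submit treated and control broods with similar levels. This prescreen is sensible but untested, so confirm the match in the reads.

To do that, display both markers on a PCA of your 500 or so most variable genes and identify sub-stages. Contrast treatments only inside those holding replicates of both, and disclose imbalance and dropped broods.

For the leftover variation, define phase as PC1 of the two markers' variance-stabilized counts. Make sure it overlaps between treatments, then compare `~ phase + treatment` with `~ phase` by likelihood ratio. If the markers reveal no split, exclude nothing.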